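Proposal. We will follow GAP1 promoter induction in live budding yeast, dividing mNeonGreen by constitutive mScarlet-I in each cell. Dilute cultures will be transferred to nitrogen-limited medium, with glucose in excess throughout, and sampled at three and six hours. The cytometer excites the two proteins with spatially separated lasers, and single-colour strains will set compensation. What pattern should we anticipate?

Review. Spillover between colours is the usual objection, but separate excitation and compensation deal with it. I gave more thought to reading fluorescence inside nutrient-deprived cells, because a stress that changes a reporter's brightness will pass for a change in expression.

That happens after glucose withdrawal. Some cells become strongly acidic, and mNeonGreen fades, probably in consequence, while mScarlet-I does not. The ratio splits spuriously, and one must use a red reporter over forward scatter. However, this requires an acidic subpopulation. These cultures keep their glucose, and nitrogen limitation produces no clear pH split within eight hours, which covers both samples.

I expect the ratio to increase as nitrogen repression lifts. Keep the two-colour design, calculate green over red for each single cell, and interpret shifts or subpopulations in the ordinary way, as differences in relative reporter expression.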